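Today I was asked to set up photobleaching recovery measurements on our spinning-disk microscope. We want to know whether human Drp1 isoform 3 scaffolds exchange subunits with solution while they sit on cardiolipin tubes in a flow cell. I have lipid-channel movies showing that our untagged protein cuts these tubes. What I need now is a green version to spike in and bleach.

Test each fluorescent candidate by itself for binding and lipid-stimulated GTP hydrolysis before spiking it into anything. That is my first task, because untagged Drp1 could keep cutting while I measure the recovery of a defective bystander.

For binding, I will give the pure probe ten minutes on tubes, wash, and look for retained signal. For hydrolysis, I will follow phosphate by malachite green at 37 °C, using 1 µM protein and 1 mM GTP, with and without 100 µM lipid as 25:75 cardiolipin:DOPC liposomes. A with-to-without rate ratio near one disqualifies it. I also want absolute rates beside wild type.

Which candidates are worth making? Routine Alexa 488 maleimide labeling of cysteines all but erases stimulation. BODIPY-FL iodoacetamide can keep it, though I would have to watch for aggregates. GFP costs activity at either end, but 0.5 µM C-terminal monomeric EGFP fusion with 0.5 µM untagged protein is one usable starting point. Results differ among labs, even on the better end, so I will check both fusions here.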